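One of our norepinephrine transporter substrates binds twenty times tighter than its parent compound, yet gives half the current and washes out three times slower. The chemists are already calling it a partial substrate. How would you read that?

It could be a slowly transported substrate. Tighter binding often means slower dissociation, so each transporter may cycle less often and pass less current, though tight binders can still be released quickly inside. The chemists may be right, but "partial substrate" usually implies submaximal release or transport, which current alone can't establish.

There are two other readings worth checking. A lipophilic amine can diffuse in, inhibit from inside, then leak out and rebind, giving both a smaller current and slower washout. Alternatively, if you tested at much lower concentrations than the parent, the current may not have reached steady state.

Run full curves for both at about −60 mV and external pH 5.5 to limit passive entry, bracketed by saturating norepinephrine, watching for a true plateau or a bell shape. Then coapply a saturating concentration with norepinephrine. A slow substrate should pull the current down toward its own maximum. Also compare washout after 2, 10 and 30 second applications, since lengthening decay suggests accumulation. Rebinding can persist in acid, so switch directly into 100 µM cocaine. Only slowness that survives supports slow cycling. These controls may not carry over to NET, so check that norepinephrine currents tolerate the acid and are blocked rapidly. Finish with desipramine to define the baseline.

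To settle the label, measure efflux of preloaded tritiated MPP+ alongside the parent and a pure blocker. A desipramine-sensitive plateau between the two supports partial release, especially if 10 µM monensin enhances it. If that is ambiguous, measure the compound's uptake directly by LC-MS.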